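Material that is only lightly held can shift when an assay begins, leaving you to measure an arrangement that you never prepared. Hydrogel microneedles under a loose weight can rise out of skin beneath a liquid drug reservoir. They stay unswollen and deliver nothing, and the drug is wrongly judged unable to penetrate.

Antimicrobial peptides on an agar plate can also turn up out of place, probably swept along when molten agar containing test bacteria is poured on top. Their activity may then be assigned to a neighbouring strain. We keep both cases in mind when reviewing bookings like this one.

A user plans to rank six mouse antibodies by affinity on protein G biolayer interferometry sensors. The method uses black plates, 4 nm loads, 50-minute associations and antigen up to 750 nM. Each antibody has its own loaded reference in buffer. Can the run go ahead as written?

These antibodies, like the needles and peptides, are assumed to stay where they were placed once the test liquid arrives. Any that slip off would give low, early plateaus, and the ranking could partly reflect retention.

On protein A, the disturbance is more specific than liquid movement: binding antigen accelerates the release of certain antibodies. Buffer references therefore underestimate the loss. On protein G, treat this as a suspicion that needs checking.

We recommend a pilot for all six. Follow equally loaded sensors in 750 nM antigen, unrelated protein and buffer for up to two hours, and bring us the raw traces. An antigen-specific decline steeper than the reference calls for covalent coupling. Before reporting constants from capture, confirm that amine-reactive sensors give matching shapes and values.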